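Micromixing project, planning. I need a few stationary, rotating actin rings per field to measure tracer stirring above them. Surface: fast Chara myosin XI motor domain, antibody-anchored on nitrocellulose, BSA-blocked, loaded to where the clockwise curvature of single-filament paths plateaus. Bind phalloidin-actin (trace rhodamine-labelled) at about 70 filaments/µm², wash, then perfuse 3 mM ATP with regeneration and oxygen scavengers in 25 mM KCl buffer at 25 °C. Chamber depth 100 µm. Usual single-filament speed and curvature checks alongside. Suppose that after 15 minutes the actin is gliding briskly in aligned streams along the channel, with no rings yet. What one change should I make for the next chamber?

Brisk gliding would tell me that the motors and ATP supply are healthy, so the trouble would lie in how the filaments organise. More myosin is an obvious lever, but I have already loaded to the curvature plateau. Provided the single-filament check shows the usual clockwise paths, extra motor offers no tighter turning.

Perhaps fifteen minutes is simply too early. With a slow motor I might believe that, but Chara myosin moves actin at tens of micrometres per second, so each filament has travelled a centimetre or more, enough for hundreds of laps of a small ring. Late nucleation remains possible. Still, streams lying along the channel suggest that the direction imposed by perfusion has survived all that travel, and that something is maintaining it.

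The familiar remedy for missing collective patterns is more actin, or methylcellulose to strengthen encounters. That suits filaments which glide almost straight and need help aligning. Mine are already aligned, and a ring requires their leading tips to keep turning until a stream closes on itself. At 70 filaments per square micrometre, assuming lengths of two micrometres and a width of eight nanometres, their summed footprint is about the whole surface. A tip veering clockwise meets neighbours immediately and is probably steered back into line. More crowding would reinforce that, whereas a thinner carpet should leave gaps into which streams can curl.

Shearing the filaments shorter could also weaken alignment, but it changes motor engagement and may destabilise any rings that form. Density is the cleaner variable. The risk is diluting so far that filaments stop gathering at all, although needing only a few rings per field gives me some latitude.

For the next chamber I'll cut bound actin to about 20 filaments per square micrometre, holding everything else fixed and confirming the density from the labelled fraction, since binding may not scale with dilution. I'm moderately confident of the direction, and less so of that exact number.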